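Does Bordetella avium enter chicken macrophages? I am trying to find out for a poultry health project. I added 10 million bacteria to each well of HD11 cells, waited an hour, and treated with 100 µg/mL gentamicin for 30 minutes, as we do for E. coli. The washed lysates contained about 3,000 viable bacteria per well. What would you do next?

First show that your treatment kills everything outside the cells. Survival of just 0.03% would explain your entire count. Incubate the full inoculum without macrophages in assay medium containing 0.1, 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes. Wash off the drug, plate all of each sample, and redo the infection using the lowest dose that repeatedly leaves nothing growing. The related B. bronchiseptica can need about 1 mg/mL in so short an exposure, but only your own titration can tell you what B. avium needs.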